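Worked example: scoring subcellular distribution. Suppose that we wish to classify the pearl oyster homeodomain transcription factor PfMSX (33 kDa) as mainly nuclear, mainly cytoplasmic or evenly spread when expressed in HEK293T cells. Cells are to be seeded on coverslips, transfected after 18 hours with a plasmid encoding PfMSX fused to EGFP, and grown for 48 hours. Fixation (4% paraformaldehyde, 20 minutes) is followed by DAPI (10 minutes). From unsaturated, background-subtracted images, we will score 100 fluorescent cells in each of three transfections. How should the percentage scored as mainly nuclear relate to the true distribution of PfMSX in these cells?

EGFP reports the position of whatever it is joined to. It has no targeting signal of its own, and when expressed alone it spreads through both nucleus and cytoplasm. Homeodomain proteins, by contrast, generally carry basic sequences that are recognised by importins, and they are retained in the nucleus by binding DNA. This machinery is well conserved between molluscs and mammals. Paraformaldehyde fixes the protein in place, and DAPI outlines the nucleus so that the signal inside and outside it can be compared.

We might ask whether adding 27 kDa of EGFP to a 33 kDa protein could itself decide where the fluorescence ends up. At about 60 kDa, the fusion will diffuse through nuclear pores more slowly than PfMSX alone, which would matter most if the protein relied on diffusion and were examined soon after being made. However, active import readily carries much larger cargoes, and 48 hours is ample for a process that takes minutes. The tag could also interfere by covering an import signal, but in this family those signals usually lie in and around the homeodomain, which a terminal tag normally leaves accessible. Nor does EGFP offer any means of concentrating the fusion in the nucleus. The tag is therefore unlikely to change the category we assign.

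For each transfection, the number of mainly nuclear cells among the 100 scored gives the percentage directly, and we report the mean and standard deviation of the three values. If the true proportion were 90%, for example, sampling alone would give a standard error of roughly three percentage points per transfection.

**The percentage scored as mainly nuclear should be a fair estimate of the proportion of expressing cells in which PfMSX is mainly nuclear.** For a homeodomain transcription factor, we expect this to be a large majority.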